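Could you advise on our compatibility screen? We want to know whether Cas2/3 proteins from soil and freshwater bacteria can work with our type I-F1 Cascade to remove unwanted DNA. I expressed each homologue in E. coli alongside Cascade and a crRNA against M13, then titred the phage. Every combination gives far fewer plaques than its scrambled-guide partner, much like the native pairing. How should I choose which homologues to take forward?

Before choosing, titre M13 on a strain with Cascade, the targeting guide and no Cas2/3. Type I-F1 Cascade can suppress this phage unaided, so even a homologue that is never recruited could pass your screen. Scrambling the guide misses this because it removes binding along with degradation. The effect is known from one system in E. coli, so check yours. If protection persists undiminished, your plaques say nothing about compatibility.

Screen by transformation instead. Give each strain a multicopy plasmid bearing the PAM and a full-length, perfectly matched protospacer, and separately a non-target plasmid. Plate dilutions with inducer and selection for every plasmid. Divide non-target by target colonies per microgram, in at least three independent experiments.

Include both the native pairing and the strain without Cas2/3. Cascade partly interferes with plasmids too, so a homologue earns credit only for exceeding that baseline. Make sure these two controls are separated by clearly more than replicate scatter. Then purify the promising homologues and confirm ATP-dependent target degradation, since colonies are an indirect measure.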